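A hasty reader takes dense connections in a brain-scan analysis to mean a richly connected brain. But when the analyst allows only a few networks, separate signals are probably lumped together, producing links that aren't real.

A fast fitted rate for pollutant uptake into plastic can mislead too. If the curve must start at zero and has no term for the initial burst, the rate swells to cover it. Each apparent finding reflects a restriction on the model.

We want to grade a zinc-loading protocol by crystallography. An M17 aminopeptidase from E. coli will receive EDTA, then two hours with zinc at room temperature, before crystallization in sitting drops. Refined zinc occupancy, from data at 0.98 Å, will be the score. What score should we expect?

The score likewise depends on something decided beforehand.

- The restriction is few networks, no burst, or zinc alone.
- The compensating number is connectivity, rate, or occupancy.

Expect a high score even if loading fails through lack of exchange. A site full of manganese reads as about 80% zinc, flattering the protocol.

Both sites can keep the host's manganese despite EDTA and added zinc, and an anomalous peak near 1 Å won't expose it. Check a back-soaked crystal's fluorescence for manganese at 5.90 keV, then collect on both sides of the zinc edge, at 0.98 and 1.305 Å. Divide each site's second peak height by its first. About 0.2 indicates zinc, about 1.6 fits manganese, and values between suggest partial exchange. Assign the elements this way before refining any score.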